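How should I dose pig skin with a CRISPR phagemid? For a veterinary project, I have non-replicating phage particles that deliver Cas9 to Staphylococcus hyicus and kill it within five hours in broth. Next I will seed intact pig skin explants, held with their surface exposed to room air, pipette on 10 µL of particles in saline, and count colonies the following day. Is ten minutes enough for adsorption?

Adsorption is only the start. Your droplet can dry in about 15 minutes, while the bacteria probably need hours of hydration to express Cas9 and its guide. Even 500 particles per cell may then kill nothing detectable.

Mix your 10 µL into about 40 µL of sterile, antimicrobial-free hydrogel, spread it over the seeded area, and confirm that it stays moist for your five hours. Compare counts against non-targeting particles in identical gel. This is untested for your species and particle type, so run both particles in saline too.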